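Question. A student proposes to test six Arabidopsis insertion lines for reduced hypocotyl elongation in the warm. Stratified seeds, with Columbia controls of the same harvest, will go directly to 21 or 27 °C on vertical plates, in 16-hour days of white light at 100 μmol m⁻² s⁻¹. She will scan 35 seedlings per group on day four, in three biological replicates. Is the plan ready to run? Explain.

Model answer. The plan looks for the loss of a response against a single environmental background. When several inputs govern one output, the background can leave even normal individuals nearly unresponsive. Defective ones then look much like the controls, however carefully they are matched.

Here the background is bright light, long days and treatment from germination, a combination in which Columbia lengthens by only about 20% at 27 °C. A line that had lost half its response would differ from wild type by some ten percentage points on a very short hypocotyl, and could easily be discarded as normal.

The plan therefore needs revising, with intensity, schedule and day length chosen together. At her present light settings, she should grow everything at 21 °C for four days and then transfer half to 27 °C for another four. Warm wild type should then reach three to four times the control length. Alternatively, she can treat from germination at about 10 μmol m⁻² s⁻¹, or try seven days with an 8-hour photoperiod, which can work in bright light.

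She should first pilot Columbia and the photoreceptor mutant cry1 at several intensities. In long days, a weak wild type beside a strongly responding cry1 calls for dimming or cool pre-growth. After either change, cry1 may fall below wild type in percent response. That reversal is unexplained and rests on limited evidence, so she should choose her regime by the strength of Columbia's response.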